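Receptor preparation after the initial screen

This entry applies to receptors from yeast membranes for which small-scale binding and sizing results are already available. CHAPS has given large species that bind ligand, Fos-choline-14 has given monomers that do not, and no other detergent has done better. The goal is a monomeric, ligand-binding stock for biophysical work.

1. Combine the detergents so that CHAPS never outweighs Fos-choline-14. CHAPS-heavy buffers look gentler but restore oligomers.
2. Solubilize with 0.25% Fos-choline-14 and 0.1% CHAPS (w/v). This little CHAPS preserves binding without having to form micelles itself.
3. Keep both at 0.1% in every column buffer. Do not wash Fos-choline-14 away, because its micelles keep the receptor dispersed.
4. Assay the monomer fraction, since the recipe rests on MT1 alone. If necessary, vary only CHAPS and adopt the lowest level that retains activity.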